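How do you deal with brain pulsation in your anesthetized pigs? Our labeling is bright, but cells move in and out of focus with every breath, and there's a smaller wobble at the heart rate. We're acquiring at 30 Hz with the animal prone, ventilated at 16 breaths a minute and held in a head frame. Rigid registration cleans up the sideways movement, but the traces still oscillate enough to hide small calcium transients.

Your residual signal is almost certainly axial motion, which rigid registration can't correct. I'd stabilize the cortex mechanically first, then reduce the respiratory drive to it. Work through these in order, comparing a minute of the same field after each change.

1. Close the opening mechanically. An open craniotomy lets every pressure swing move the brain. Rest a coverslip gently on the cortex, fill around it with 1.5 to 2% agarose at body temperature, and seal its holder to the skull. Back off if venules blanch or flow slows. This is also your best remedy for the cardiac wobble.

2. Reduce venous pressure swings. Support the chest and pelvis so the abdomen hangs free, raise the head 10 to 15 degrees, and keep the jugulars uncompressed. Try 6 to 8 mL/kg at 20 to 25 breaths a minute, with PEEP around 5 cmH₂O and end-tidal CO₂ at 35 to 40 mmHg. If the pig fights the ventilator, check depth first, and add neuromuscular blockade only with approved, independent monitoring of anesthesia.

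3. Check that the skull is still. Chest movement can travel through the neck or tubing despite a head frame. Focus on bone or a bead glued to it. If that moves, add a cemented headpost and support the tubing separately.

For a quick test, have your anesthetist pause ventilation at end expiration for 15 to 20 seconds after preoxygenation. What disappears is respiratory, and what remains is mostly cardiac. These pauses can also accommodate short stimulus trials.

If motion persists, acquire three to five planes about 5 µm apart, spanning the excursion, and correct against a reference stack. Record airway pressure and ECG on the imaging clock so you can select frames by phase, and jitter stimuli relative to breathing. A static red label helps reveal remaining artifacts. Avoid simply notch filtering, since your 0.27 Hz breathing overlaps the calcium signals you want.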